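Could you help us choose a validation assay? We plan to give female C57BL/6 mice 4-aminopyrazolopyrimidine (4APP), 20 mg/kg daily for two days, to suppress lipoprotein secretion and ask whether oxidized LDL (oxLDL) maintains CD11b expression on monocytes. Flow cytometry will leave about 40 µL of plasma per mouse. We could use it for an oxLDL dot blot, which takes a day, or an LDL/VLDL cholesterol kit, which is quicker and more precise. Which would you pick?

One of your assays measures the suspected agent, and the other measures what carries it. A carrier is a fair substitute as long as its load stays constant. When a treatment changes the load too, you can measure the carrier very precisely and still be wrong about exposure.

Here the carrier is LDL and the load is oxidized lipid. On your regimen, wild-type mice can lose half their LDL/VLDL cholesterol while oxidation per unit of LDL protein almost doubles. Multiplying the two puts oxLDL at about the vehicle level. That total is inferred from limited evidence, and nobody knows why the offset occurs. Still, the kit could understate exposure about twofold, and unchanged CD11b would then persuade you to discard a hypothesis that you hadn't tested.

Choose the blot, because cholesterol cannot confirm oxLDL depletion. Add EDTA and antioxidants at collection. Spot equal plasma volumes, with native and oxidized LDL standards, and probe with E06 for oxidized phospholipids and with anti-apoB for particles. Count the treatment as successful only if oxLDL per mL falls past a cutoff set from blot precision and the spread among vehicle mice. Report E06/apoB separately. If the total stays level, you will need to lower oxidation itself before interpreting CD11b.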